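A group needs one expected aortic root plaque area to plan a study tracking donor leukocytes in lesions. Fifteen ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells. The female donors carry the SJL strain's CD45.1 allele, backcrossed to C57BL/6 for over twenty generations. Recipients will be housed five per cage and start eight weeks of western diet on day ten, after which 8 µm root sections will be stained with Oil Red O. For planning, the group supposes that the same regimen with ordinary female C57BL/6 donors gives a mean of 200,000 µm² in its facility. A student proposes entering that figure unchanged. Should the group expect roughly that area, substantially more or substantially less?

The strongest reason to doubt the figure is the five million mature T cells given after lethal irradiation. With mismatched donors, these could cause graft-versus-host disease, altering food intake, plasma cholesterol and lesion growth. SJL mice do differ from C57BL/6 at the MHC, but these donors are not SJL mice. CD45 is unlinked to the MHC, and after more than twenty backcrosses the donors should be C57BL/6 at the MHC and almost everywhere outside the selected interval. The CD45 difference itself is only weakly immunogenic, so substantial alloreactivity is unlikely.

Passenger genes flanking CD45.1 can persist through backcrossing and may modestly affect immune responses or repopulation. Small repopulation differences matter most when two marrows compete, however, and here a generous graft from one donor type enters a host given 9 Gy. That provides no sound basis for forecasting a large change in plaque in either direction. Donors and recipients are all female, which excludes responses to male antigens, and both donor types supply leukocytes with intact LDL receptors.

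Irradiation, the added T cells, the early start of western diet and its eight-week duration can all influence lesion size. Each is already built into the reference figure, which concerns the same regimen in the same facility, so adjusting for them would count their effects twice.

The group should expect roughly the same area and enter 200,000 µm² unchanged, as the student proposes. Confidence is fairly high that the donor substitution will not shift the mean substantially.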